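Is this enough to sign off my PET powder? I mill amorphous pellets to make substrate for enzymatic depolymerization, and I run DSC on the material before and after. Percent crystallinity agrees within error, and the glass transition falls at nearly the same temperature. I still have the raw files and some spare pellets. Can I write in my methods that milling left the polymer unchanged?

Not yet, because you also need the height of that transition. Milling can shift easily digested mobile amorphous PET into a rigid amorphous state that resists enzymes, all at constant crystallinity. Only the mobile part contributes to the step, so look for a shorter one.

Reopen the first heating scans, since melting wipes out the effects of milling. Assuming heat capacity was calibrated, extend the baselines on either side of the transition to its midpoint, avoiding any peaks. Their separation (W/g) over the heating rate (K/s) is ΔCp. Then calculate these for both materials:

- The mobile fraction is ΔCp/(0.405 J/(g·K)).
- The crystalline fraction is (melting enthalpy − |cold-crystallization enthalpy|)/(140 J/g).
- The rigid fraction is one minus the other two.

Sign off only if all three agree. Five percentage points for each amorphous fraction and three for crystallinity are unvalidated starting limits, which you should refine with triplicates. If mobile material has become rigid, start again with pellets frozen in liquid nitrogen and keep them cold, as frictional heat is the likely cause.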